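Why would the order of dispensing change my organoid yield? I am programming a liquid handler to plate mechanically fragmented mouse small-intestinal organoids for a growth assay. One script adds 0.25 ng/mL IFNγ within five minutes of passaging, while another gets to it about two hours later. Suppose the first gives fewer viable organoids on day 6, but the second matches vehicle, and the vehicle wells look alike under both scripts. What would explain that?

Counts like these arise when IFNγ reaches fragments just after they have been broken apart. At that point, an otherwise tolerated dose can reduce how many establish, leaving fewer organoids to find on day 6. Dispensing by robot makes no difference to that. In mouse small-intestinal cultures at your concentration, a 90-minute gap avoids the loss, and your slower script already exceeds it.

Why those first minutes matter has not been settled. One possibility is that the injury briefly leaves stem cells vulnerable. Another is that the cells receive more cytokine while the fragments are still open or the matrix has yet to set. Your two scripts would not distinguish these explanations.

You can fix the assay without knowing which is right. Have the robot dispense cytokine-free growth medium first, and program an explicit hold of at least 90 minutes between seeding and treatment, matched for vehicle wells. The fast script suits questions about establishment or acute injury, but here its losses could pass for growth inhibition. Use the script with the hold.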